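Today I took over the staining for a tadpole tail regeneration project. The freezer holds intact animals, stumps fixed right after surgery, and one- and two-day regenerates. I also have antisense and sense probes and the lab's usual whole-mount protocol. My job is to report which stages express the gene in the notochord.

I need a negative result to mean something, so which tubes could stay blank with the RNA present? The intact and healed ones could, since their notochords are closed to easy reagent entry. Success with a fresh stump tells me little about them.

That means I should spend my pilot on regenerates. I'll vary proteinase K around 10 µg/mL at room temperature, looking for notochord staining with the wound epithelium and blastema preserved. My schedule will be a 15-minute digest, 10 minutes in each change of PBS with 0.2% Tween, and a full 24 hours in BM Purple plus levamisole. Rising sense background is a reason to stop sooner, but a saturated fresh stump isn't. I'll stain extra fresh stumps the usual way, and open some of the fixed intact tails to look for expression that predates injury.

This schedule is only qualitatively supported and may leave access uneven. I'll therefore report detection without comparing intensities, and save unstained tails for hybridization on sections wherever the gene seems to appear or disappear.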